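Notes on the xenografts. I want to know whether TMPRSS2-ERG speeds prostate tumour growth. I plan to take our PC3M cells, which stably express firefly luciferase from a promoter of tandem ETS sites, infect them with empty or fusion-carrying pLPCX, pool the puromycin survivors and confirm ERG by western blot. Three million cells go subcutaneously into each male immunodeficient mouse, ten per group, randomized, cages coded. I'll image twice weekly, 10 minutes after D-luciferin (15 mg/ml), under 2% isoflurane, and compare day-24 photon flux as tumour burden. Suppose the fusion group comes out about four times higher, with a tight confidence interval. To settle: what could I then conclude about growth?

Photon flux is roughly the number of living cells multiplied by the light each one emits, so it measures burden only if output per cell is the same in both groups. Here luciferase is driven by tandem ETS sites, and the fusion produces ERG, an ETS transcription factor that binds such sites. Your treatment therefore acts directly on the promoter you are using to count cells.

Could that account for the whole result? PC3M cells have their own ETS activity, which may limit further induction, but a severalfold change is quite plausible for this kind of reporter. Fourfold induction would give your result with identical tumours, and stronger induction could even hide slower growth. The empty vector controls for infection and selection but not for this, and a tight interval only shows that the difference is consistent.

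You could conclude that the fusion tumours emit more light, most likely at least partly through reporter activation, but not that they grow faster. Use serial caliper volumes and final tumour weights as the growth readout, or rebuild the line with a constitutive luciferase shown to be unaffected by ERG. Before injecting, compare light from equal numbers of cells from each pool. That will reveal induction, although the ratio in culture may not hold well enough in tumours to serve as a correction.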